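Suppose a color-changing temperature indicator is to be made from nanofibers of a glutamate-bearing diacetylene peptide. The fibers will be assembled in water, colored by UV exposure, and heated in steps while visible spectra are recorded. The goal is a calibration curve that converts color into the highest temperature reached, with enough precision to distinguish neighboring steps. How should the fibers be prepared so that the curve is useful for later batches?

Set the solution to pH 7 before irradiating it. The reason follows from where the signal comes from.

The monomer absorbs little visible light, whereas the conjugated polymer absorbs strongly. For a fixed path length and polymer form, the absorbance gained is therefore roughly proportional to the amount polymerized. Heating changes the color of that polymer, so less polymer means a smaller change against the same instrument noise. Temperature uncertainty is approximately that noise divided by the calibration slope, and halving the slope doubles it.

The amount of polymer, in turn, can depend on pH. One glutamate-bearing diacetylene peptide reacts strongly at 7, less at 5 and only minimally at 9. Acidifying to promote assembly can thus cost signal.

To test your own sequence, expose 5 mM samples at these three values to identical UV for 15 minutes. Calculate G = ∫(A after − A before) dλ from 400 to 700 nm, repeating at a common dilution if any sample clouds. If pH 7 gives the greatest G, use it for the calibration and every later batch.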